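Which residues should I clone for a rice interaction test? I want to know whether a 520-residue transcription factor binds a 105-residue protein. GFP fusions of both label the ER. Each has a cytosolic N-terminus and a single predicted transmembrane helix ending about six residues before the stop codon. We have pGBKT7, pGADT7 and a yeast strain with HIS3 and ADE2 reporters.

Best answer: Most people would first trim off the helices to help nuclear entry. That can abolish the signal, because the anchors may form the contact or align the partners. Intact tail-anchored proteins can interact selectively in GAL4 assays.

Make full-length, N-terminal fusions your primary constructs, keeping the native stop codons. Alongside them, test versions ending before each helix, singly and together, in both orientations, and check expression. Include empty vectors and an unrelated tail-anchored ER protein to detect stickiness. Evidence covers few proteins, so let this comparison show whether yours need their anchors.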